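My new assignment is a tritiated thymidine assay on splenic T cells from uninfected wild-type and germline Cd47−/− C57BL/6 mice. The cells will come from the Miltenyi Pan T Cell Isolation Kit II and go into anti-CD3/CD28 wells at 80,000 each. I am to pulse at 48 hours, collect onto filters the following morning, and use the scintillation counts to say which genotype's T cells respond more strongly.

A filter collects DNA from everything in the well, so I need to know what else is there. Immature NK cells lack the markers this cocktail catches, and the knockout product will hold more of them. By the time I pulse, NK1.1+ cells will be dividing too, more so on the knockout side. I can't separate their thymidine from the T cells' afterward.

I can fix the input with flow cytometry. I'll Fc-block a little of each fresh preparation and stain for viability, CD3, CD4, CD8, NK1.1 and CD122, with whole spleen as my gating reference. The live cells per well will be 80,000 divided by the CD3+ share of live singlets.

That still leaves a mixed signal, so I need a companion plate of dye-labeled cells. I'll restain those at harvest and assess dilution among CD4+ and CD8+ events that are negative for NK1.1.

Heavy or uneven carryover would also call for sorted CD4+ and CD8+ cells in parallel, to see whether any difference survives purification. I'll base the genotype comparison on the gated plate and describe the counts as whole-culture DNA synthesis.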